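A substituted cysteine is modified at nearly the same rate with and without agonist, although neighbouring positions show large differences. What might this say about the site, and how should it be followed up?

Most likely the side chain is about equally accessible in both states. Adjacent residues point in different directions, about 100 degrees apart in a helix, so one can stay in water while its neighbours become buried or exposed. It may still move during gating.

The absolute rate is the best clue. A second-order constant approaching that of a free thiol suggests constant exposure. A very low one suggests burial in both states, or reaction with a native cysteine, which you can check in the background construct.

First repeat in both states over at least a tenfold range of reagent concentrations. For a simple bimolecular reaction, the observed rate should scale proportionally. If it doesn't, solution exchange may be hiding a difference. Modification may also saturate at millimolar concentrations, possibly because bound reagent waits for a slow conformational change. Either limit gives a positive intercept when you plot the time constant against inverse concentration. Use less reagent until both rates respond, then compare them again.

Next, record the mutant's agonist concentration-response curve and look for spontaneous activity with a blocker. The mutation may have shifted gating so that your two conditions sample similar states. Use saturating agonist, and if the receptor desensitises, compare brief coapplication with modification after prolonged agonist exposure.

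If the rates still match, try a larger or oppositely charged reagent, since changes in access and electrostatics can offset each other. If that also shows no difference, report the site as having state-independent reactivity. It then makes a useful internal control for its neighbours.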